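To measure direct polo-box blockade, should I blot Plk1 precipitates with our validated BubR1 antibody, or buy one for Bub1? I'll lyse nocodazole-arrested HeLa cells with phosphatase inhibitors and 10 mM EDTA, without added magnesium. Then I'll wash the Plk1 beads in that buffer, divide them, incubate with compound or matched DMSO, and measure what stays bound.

Solvent could loosen complexes, but your matched DMSO accounts for that. The design also resembles those in which an inhibitor shuts down a coupled process and its target is blamed for the whole loss. In treated cells, either partner can lose a third to over half of its recovery indirectly, probably because Plk1 inhibition reduces priming by Cdk1. Labs differ on this, so if you someday dose living cells, check with phosphorylated PBIP1 and a resistant bait.

However, that feedback needs working kinases while the compound is present. Yours meets washed complexes, with ATP removed and magnesium chelated. There is no ongoing priming for it to suppress, and both portions start with identical docking sites.

Use the BubR1 antibody you already trust. Divide retained BubR1 by bait in each portion, and report inhibition as one minus the ratio of compound to DMSO.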